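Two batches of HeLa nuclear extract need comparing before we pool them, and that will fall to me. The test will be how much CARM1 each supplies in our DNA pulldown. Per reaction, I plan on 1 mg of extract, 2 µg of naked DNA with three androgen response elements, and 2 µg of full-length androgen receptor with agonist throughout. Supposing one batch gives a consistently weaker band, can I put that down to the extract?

Could the receptor dose itself be holding the signal down? That happens with ARv7, the truncated form, where going to around four times the best amount lowers coactivator recovery despite clearing away unbound protein. An ARv7 version of this test would need its own input series, carried right through to the CARM1 blot.

Looking at my reagent list, though, the only receptor is full-length and agonist-bound. With this much DNA and HeLa extract, CARM1 recovery does not fall off at inputs up to about 2 µg. My recipe sits within that range, and I have no reason to raise it.

So I will prepare one lot of receptor-loaded beads and divide it between the extracts, giving each batch its own receptor-free control. Both get 45 minutes and the same washes, and their eluates share a gel, probed for CARM1 and retained receptor. After three independent runs at the planned 2 µg, I will treat a consistent gap as a difference between the extracts and pool them only if they agree.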